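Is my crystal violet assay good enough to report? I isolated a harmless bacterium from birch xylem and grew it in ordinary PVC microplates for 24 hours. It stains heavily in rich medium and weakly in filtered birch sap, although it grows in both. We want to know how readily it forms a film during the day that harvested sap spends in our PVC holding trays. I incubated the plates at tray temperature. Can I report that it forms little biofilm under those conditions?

Yes, provided the result holds with routine controls.

Weak staining in sap can mislead when a plastic well stands in for a xylem vessel. The well lacks the cellulose-rich wall, so a bacterium that attaches within the plant may appear unable to form biofilm. That is when a carboxymethyl cellulose–dopamine coating is worth testing. Your question concerns PVC trays, however, and your wells are already made of that material. Carry on with bare plates as follows.

1. Wash the starter cells and resuspend them in filtered sap at OD600 0.1, so that carried-over broth does not feed them. Prepare a rich-medium suspension as a positive control.

2. Dispense 150 µL into several wells for each liquid. Include cell-free wells of both liquids to measure background staining.

3. Cover the plate and leave it still for 24 hours at tray temperature.

4. Transfer the liquid to a clear reading plate and measure OD600. This tells you how much growth accompanied the attachment.

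5. Stain the emptied wells with 175 µL of 1% crystal violet for 25 minutes. Wash three times with equal care, and let them dry.

6. Dissolve the retained dye in 200 µL of 95% ethanol, transfer equal volumes to a reading plate, and measure absorbance at 590 nm.

7. Subtract the mean of the matching blanks from each reading. Repeat with independent cultures, preferably in different sap batches, and report the mean and spread across cultures.

If the positive control stains well and the sap values stay low, write that this isolate forms little biofilm on PVC in filtered birch sap over 24 hours at your holding temperature. Keep the material and duration in that sentence, since they define what you measured.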